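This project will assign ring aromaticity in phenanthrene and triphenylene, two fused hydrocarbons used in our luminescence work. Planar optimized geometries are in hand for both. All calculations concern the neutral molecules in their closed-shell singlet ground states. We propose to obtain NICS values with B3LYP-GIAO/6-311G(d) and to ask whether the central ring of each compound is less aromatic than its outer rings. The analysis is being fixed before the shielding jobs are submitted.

The choice of functional would need extra scrutiny for a lowest triplet. In small acenes, unrestricted B3LYP makes T1 NICS(1)zz roughly 10 to 30 ppm more positive than full π-space CASSCF does, which can make a nonaromatic ring appear antiaromatic. Our targets are closed-shell ground states, each reasonably described by one determinant. That triplet bias does not apply, so we will use restricted B3LYP as proposed, without CASSCF or a UHF comparison.

1. We will confirm that each geometry is a minimum by checking that it has no imaginary frequencies. Benzene will be prepared at the same level as a reference.

2. Each molecule will be placed in the xy plane. Ring centers will be defined as the mean positions of their six carbons, with probes at each center and 1 Å above it.

3. We will calculate GIAO shieldings with charge 0 and multiplicity 1, and check that z remains perpendicular to the rings in the output.

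4. NICS(1)zz will be calculated as −σzz at each raised probe. Benzene should fall near −30 ppm, and symmetry-equivalent rings should match. A failure of either check will prompt inspection of the coordinates and signs.

5. Clearly negative rings will be classed as aromatic, clearly positive rings as antiaromatic, and those within a few ppm of zero as nonaromatic.

6. Isotropic NICS(0) and NICS(1) will serve as supporting measures and should also be small for any nonaromatic ring. NICS(0)zz will not decide a label, because the σ framework contributes heavily in the plane.

7. We will report every distinct ring and the difference between central and outer values. A less negative central value will be read as weaker magnetic aromaticity, with the usual qualification that neighboring rings contribute to the shielding at each probe.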